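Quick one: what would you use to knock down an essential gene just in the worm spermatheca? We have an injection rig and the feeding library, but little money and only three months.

I'd use tissue-specific feeding RNAi, with an rde-1 mutant rescued only in the spermatheca. Check the CGC and ask spermatheca labs first, since an existing strain would save you a month.

Otherwise, put wild-type rde-1 under a spermathecal promoter such as fkh-6, and inject at about 10 to 20 ng/µl with a visible marker and carrier DNA to 100 ng/µl. Use rde-1(ne300) if possible, because ne219 retains some RNAi activity. Keep two or three array lines and skip integration. Allow four to six weeks to get there.

Sequence your library clone, then feed from L1 on plates with 1 mM IPTG and ampicillin or carbenicillin. Score marker-positive young adults for brood size, misshapen eggs and oocytes trapped in the spermatheca. Siblings that have lost the array make a handy negative control on the same plate. Include empty vector, plc-1 as a positive control for trapping, and unc-22 and dpy-7 to check for leakage into muscle and hypodermis.

While building the strain, try feeding wild-type worms from L3 or L4. That may bypass the lethality and preview the phenotype, though it won't establish the tissue.

Auxin depletion is better if you need control within hours or the protein is very stable, but on your budget I'd only choose it if the gene is already degron-tagged.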